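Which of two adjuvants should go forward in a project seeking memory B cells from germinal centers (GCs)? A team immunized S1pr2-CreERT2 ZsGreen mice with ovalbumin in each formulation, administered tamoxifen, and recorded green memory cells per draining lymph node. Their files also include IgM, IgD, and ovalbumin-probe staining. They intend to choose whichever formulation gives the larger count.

**1. Can these files settle the choice?**

No, they cannot. The green count includes descendants of activated B cells that turned on the driver but never joined a GC. They can make up around half the total, and their share need not match between adjuvants, so the ranking could reverse. A later tamoxifen dose still captures them. Regating also fails, because dropping unswitched cells sacrifices roughly half the real GC output, and the ovalbumin probe may preferentially pick up the unwanted cells.

**2. What experiment would support a ranking?**

The team needs a record of cell division. They should combine S1pr2-CreERT2 and Rosa26-LSL-ZsGreen with Vav-tTA and Col1a1-tetO-H2B-mCherry, whose fluorescence halves per division under doxycycline. A tdTomato reporter would interfere with that reading.

Both groups receive 2 mg intraperitoneal doxycycline on day 6, then 1 g/L in water with 5% sucrose for six days. They are gavaged with tamoxifen on day 9 and harvested together between days 12 and 19.

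Cells are stained with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Near-infrared reagents exclude dead cells and those bearing CD4, CD8, NK1.1, or F4/80. Remaining B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets are divided by mCherry, using that mouse's follicular cells as the bright standard and CD38⁻ GL7⁺ CD95⁺ cells as the dim standard. Adjuvants are ranked by dim memory cells per node, regardless of isotype or probe binding.

**3. What could still make the winner misleading?**

Dimness shows four or more divisions, so it indicates only probable GC origin. An adjuvant driving strong extrafollicular proliferation could score falsely well. Laboratories have also reached differing results, so check each group separately. Nearly all GC cells should be dim, bright memory should rarely be switched, and dim memory should exceed bright memory in mutations, CD80, and PD-L2. Without the additional alleles, labeled IgM⁻ IgD⁻ counts can rank switched memory alone.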